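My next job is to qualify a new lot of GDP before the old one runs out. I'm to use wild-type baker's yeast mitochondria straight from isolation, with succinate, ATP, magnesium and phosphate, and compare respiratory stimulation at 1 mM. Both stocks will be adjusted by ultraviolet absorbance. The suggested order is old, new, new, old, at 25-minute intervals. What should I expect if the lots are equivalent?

Different water contents in the powders could upset the doses, but setting concentrations by absorbance takes care of that. I'm less comfortable with relying on a symmetrical order. Symmetry cancels a steady slope, because the high beginning offsets the low end. If the material instead takes one step down and stays there, nothing offsets the beginning.

These mitochondria can take just such a step. The first GDP trace gives about 2.3 times baseline, and later aliquots give about 1.25 times for hours. Loss of ADP bound to nucleoside diphosphate kinase has been suggested as the reason, but that is untested. In relative units, my increments would be five, one, one and one. The old lot would average three times the new, and I might send back perfectly good GDP. Reversing the order would merely flatter the new lot.

So I'll run one untreated trace with the old lot and mark it now for separate reporting. After 15–30 minutes I'll start repeating it, subtracting each baseline, until two responses in a row agree within our usual repeatability. Simply waiting isn't a safe substitute, since it's unknown whether time or run order matters. Then I'll compare lots in balanced order, with enough replicates for an increment of only about 50 nmol O/min/mg, and close with the old lot to check that the level hasn't moved.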